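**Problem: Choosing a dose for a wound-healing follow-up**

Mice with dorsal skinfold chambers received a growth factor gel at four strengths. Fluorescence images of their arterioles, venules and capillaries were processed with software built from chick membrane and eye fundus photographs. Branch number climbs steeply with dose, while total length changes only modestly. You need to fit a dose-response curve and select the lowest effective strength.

**Action:** Before fitting anything, magnify the tracing over the thickest vessels at every dose. Each should contain a single centerline. A lattice inside the lumen means the software has mistaken one vessel for many.

**Reason:** Tiny false links barely affect length or overall appearance, yet they can raise branch counts as much as about tenfold. A gel that only dilates vessels could therefore produce your curve.

**Confirmation:** This behavior is only lightly documented, so quantify it locally. Fix a rule for capillaries. Have one colleague who has not seen the tracings mark junctions in the widest-vessel regions at each dose, plus a fine-vessel region. Record junctions within lumens, repeated markers, artifacts and misses separately. Divide automated by manual counts for matching regions, and see whether that ratio rises with dose.

**Resolution:** If false junctions are frequent or depend on dose, fit the curve to hand counts, counts from a retrained and rechecked model, or validated lengths. No single correction factor can remove an error that changes with dose.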